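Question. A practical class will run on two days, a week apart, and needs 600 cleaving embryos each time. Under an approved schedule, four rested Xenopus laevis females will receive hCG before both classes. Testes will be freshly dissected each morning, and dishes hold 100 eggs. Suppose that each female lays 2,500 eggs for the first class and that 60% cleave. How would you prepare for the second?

Model answer. Stale sperm is the obvious worry in a course spread over a week, but each class has fresh testes.

What does carry over is the females, so the same living source is being harvested twice in quick succession. A source with a large reserve can deliver the same amount again. That says little about how much of the delivery will work, because producing something and producing it in usable condition are separate achievements.

Here the reserve is an ovary containing oocytes at every stage, and the test of usability is cleavage. A technician who saw another full clutch and repeated the first week's ten dishes would probably end up with about 400 embryos, leaving a third of the class without material.

Rested laevis females induced again after seven days lay about as many eggs as before, but it is prudent to expect only two-thirds of the earlier cleavage proportion. The drop is unexplained, and less firmly established than the steady yield. I would therefore plan on 0.65 × 60%, or 39%, and inseminate 600 / 0.39, or about 1,540 eggs. That means sixteen dishes, which the same four females should easily fill. I would keep their clutches separate, since any one may fail, score the first cleavage, and fertilise more eggs straight away if the count is short.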